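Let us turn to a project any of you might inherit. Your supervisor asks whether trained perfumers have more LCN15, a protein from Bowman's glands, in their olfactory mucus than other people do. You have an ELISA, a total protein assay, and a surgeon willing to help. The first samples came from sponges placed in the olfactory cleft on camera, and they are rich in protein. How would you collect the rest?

I would use a head-down lavage. Your volunteer kneels, forehead on the floor. You put 1 mL of 37°C saline into one nostril, wait a minute, and catch what drains when they stand. Then divide LCN15 by total protein to cancel dilution.

Expect about ten times the sponge's ratio. Why? Saline probably pools against deep, scattered olfactory tissue, while the sponge mostly soaks up respiratory mucus. A perfect camera view and lots of protein cannot tell you which tissue made your sample. The evidence is slim, so compare opposite nostrils yourselves.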